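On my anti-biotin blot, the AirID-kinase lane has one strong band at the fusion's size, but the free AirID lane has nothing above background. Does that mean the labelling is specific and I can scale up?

Not yet. A single band at the fusion's size is most likely self-biotinylation, which shows that the enzyme is active but says nothing about partners. The blank lane doesn't show specificity either. Unlike BioID and TurboID, free AirID generally gives no detectable band at its own size even when active, whereas a fusion can be labelled, probably on the bait's lysines.

These are the likely explanations for the blank lane, in order:

1. Free AirID is working normally. To confirm, check that it labels an AviTag protein of a different size, alongside a no-enzyme control. In cells given 50 µM biotin, it can also label bystanders, so keep it as your background control.
2. It is absent or much less abundant. Reprobe for its tag at roughly 35 to 40 kDa, and if the signal is weak, check the ladder and Ponceau stain for run-off or poor transfer. Then check the construct and adjust the DNA or protein input to match the fusion.
3. It is present but inactive. If it fails on the AviTag protein, repeat both samples with the same biotin mix, including ATP and magnesium if working in vitro. If it still fails, sequence the plasmid or use a fresh prep.

Start with the tag blot, because a good band at the right size rules out the second.

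Next, run one small experiment with matched fusion and free AirID, plus no-enzyme and no-biotin controls. In cells, try 50 µM biotin for 1, 3 and 6 hours. Take a long exposure too, since the fusion's self-labelling can dwarf partner bands. In mammalian lysates, endogenous biotinylated proteins near 75 and 130 kDa provide a handy detection check, so make sure your band is absent from the no-enzyme lane.

Then do a streptavidin pulldown and blot for a known partner and an unrelated protein. Scale up when the partner is enriched over an active control and the unrelated protein is not. If you still see only self-labelling, move AirID to the other terminus or lengthen the linker. If free AirID expresses poorly, AirID-GFP in the same compartment is a good substitute.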